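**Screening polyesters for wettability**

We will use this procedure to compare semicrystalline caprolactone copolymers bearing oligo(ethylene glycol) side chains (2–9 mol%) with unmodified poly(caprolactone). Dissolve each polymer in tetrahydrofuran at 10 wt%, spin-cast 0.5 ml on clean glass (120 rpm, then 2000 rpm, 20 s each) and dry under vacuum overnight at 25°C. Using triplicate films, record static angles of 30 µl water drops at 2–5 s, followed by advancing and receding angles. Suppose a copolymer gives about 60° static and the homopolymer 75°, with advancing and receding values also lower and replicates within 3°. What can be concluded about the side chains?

The obvious reading is that the oligo(ethylene glycol) side chains make the surface more hydrophilic. A 15° drop is about five times the spread between replicates, and it goes in the direction expected when ether groups are available to hydrogen-bond with water.

Roughness could in principle undo this, because side chains alter crystallisation and hence film texture, and a rougher surface lowers an angle that is already below 90°. However, by the Wenzel relation, going from 75° to 60° through texture alone would need nearly twice the true surface area, since the cosine rises from 0.26 to 0.50. Spin-cast films, even spherulitic ones, have shallow relief that adds roughly a few percent, which is worth about a degree at most. Pinning on a rougher film would also tend to raise the advancing angle while lowering the receding one, whereas here both fall.

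The chemical reading therefore holds. The side chains make this copolymer moderately more wettable than poly(caprolactone), lowering its static water contact angle by about 15°.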